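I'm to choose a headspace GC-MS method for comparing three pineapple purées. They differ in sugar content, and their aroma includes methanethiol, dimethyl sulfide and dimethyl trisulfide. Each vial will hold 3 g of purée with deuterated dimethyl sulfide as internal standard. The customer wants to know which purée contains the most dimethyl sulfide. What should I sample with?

The obvious worry is that sugar will shift partitioning into the headspace, but the labelled standard will shift with the analyte.

More interesting is having a reactive molecule in the vial, since sampling can turn such things into relatives that get counted as native. Steel-cored probes, regardless of coating, can lose methanethiol and may swell the polysulfide peaks, possibly by oxidation on steel. The record across labs is uneven, so for those compounds I'd check with a thiol-only spike against a film and glass-jacketed bar.

That could well happen in these vials. To change my ranking, though, it must make or consume my analyte. Oxidative coupling of methanethiol gives compounds with sulfur–sulfur bonds, whereas dimethyl sulfide has a single sulfur and elutes well apart from them. I'll use the ordinary PDMS probe for 120 minutes and calibrate in purée as usual.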